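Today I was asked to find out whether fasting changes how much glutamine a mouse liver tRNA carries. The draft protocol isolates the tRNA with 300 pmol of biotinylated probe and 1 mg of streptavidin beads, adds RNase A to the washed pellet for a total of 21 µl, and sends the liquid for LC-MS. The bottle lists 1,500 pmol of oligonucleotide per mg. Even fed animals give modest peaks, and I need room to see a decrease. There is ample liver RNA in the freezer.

That pellet has 1,500 pmol of capacity for only 300 pmol of probe, all crowded into a tiny digest. The spare beads add almost no capture and could be costing me most of my peak. Allowing 1.25 times the probe, I need 375 pmol of capacity, or 0.25 mg. This guideline isn't established for liver, so I'll try half, once and twice that mass on pooled RNA in triplicate and keep the smallest with near-top signal. Any further sensitivity should come from more RNA, with equal input for every mouse.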